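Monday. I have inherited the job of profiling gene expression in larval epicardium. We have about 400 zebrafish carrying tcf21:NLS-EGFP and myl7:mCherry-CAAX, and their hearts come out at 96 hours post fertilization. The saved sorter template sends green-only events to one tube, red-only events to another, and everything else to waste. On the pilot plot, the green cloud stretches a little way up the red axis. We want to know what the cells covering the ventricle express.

That stretch up the red axis may contain the very cells I need. With these reporters at this age, some ventricular epicardium is weakly mCherry-positive, so the template would deplete it and probably overweight the outflow tract. General epicardial markers would still look fine. I will first image intact siblings, using single confocal sections sensitive enough for faint red, and locate the double-positive cells. If they are epicardial, I will widen the gate to keep those live singlets. Only red cells lacking EGFP will count as cardiomyocytes.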